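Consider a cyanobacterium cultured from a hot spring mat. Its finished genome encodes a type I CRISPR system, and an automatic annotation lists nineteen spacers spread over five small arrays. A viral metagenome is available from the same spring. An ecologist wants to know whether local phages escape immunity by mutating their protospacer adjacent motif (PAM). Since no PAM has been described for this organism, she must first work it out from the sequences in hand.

A search run straight from the annotation could report that few phages are targeted and that no PAM exists, and be wrong on both counts. Array finders sometimes assign part of the repeat to every spacer, probably because degenerate terminal repeats distort the consensus in short arrays. A block of k misplaced bases adds roughly 0.75k mismatches to a true target. On the 5′ side, it also puts the PAM inside the supposed protospacer, beyond the reach of a flank of any width. The frequency of this error is not established, so inspect each data set as follows.

Begin by retrieving the arrays with neighboring DNA and sorting them into repeat families. Establish direction from transcripts or a characterized related repeat, since software can reverse it.

The decisive step is to compare spacers with one another. Left-justify the distinct spacers and compute the frequency of the commonest base at each position, then right-justify them and do the same. Independently acquired spacers should differ, so a run of almost constant terminal positions points to repeat sequence. Its length is k. A lone conserved position does not justify trimming.

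Transfer the run to the adjacent repeat, lengthening the outermost copy equally even where it diverges. Verify that internal repeats match each other and any characterized relative. Variable spacer ends with full-length repeats need no adjustment. Align the intervals between nearby arrays as well, because decayed repeats there may border additional spacers.

Now search phage and plasmid sequences with CRISPR arrays excluded. Extend each alignment across the whole spacer before applying a mismatch limit. Collect about ten bases on either side from the strand matching the spacer, discard redundant hits, and draw a logo for each side.

A credible type I motif abuts the protospacer's 5′ end and rests on several independent spacers. Mismatches concentrated at one end suggest a residual boundary error, while a motif on the other side suggests a reversed array. Confirmation requires an interference assay.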